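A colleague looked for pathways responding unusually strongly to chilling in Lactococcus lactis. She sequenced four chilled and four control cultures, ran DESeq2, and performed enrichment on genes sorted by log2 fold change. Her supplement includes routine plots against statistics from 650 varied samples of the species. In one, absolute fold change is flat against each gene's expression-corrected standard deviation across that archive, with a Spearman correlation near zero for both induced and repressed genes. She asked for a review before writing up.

The usual first choice is to rank by fold change and run preranked enrichment, as she did, and it holds up here.

A reviewer should consider whether such a ranking mainly rewards genes that vary under any condition. This tendency, called transcriptional plasticity, often lifts stress pathways above constrained essential and metabolic ones. When fold-change magnitude climbs with plasticity, one estimates it from a large same-species compendium, regresses log magnitude on log plasticity in each direction, and ranks on signed scores built from the residuals.

Her supplement settles the matter. The expression-corrected standard deviation across a varied archive is a measure of plasticity, and her fold changes are unrelated to it in either direction. Habitually variable genes have no systematic advantage in this contrast. Fitting a curve would remove no bias and could add noise.

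She should therefore finish the ordinary analysis as follows.

1. Confirm that replicates group sensibly and that any culture or sequencing batch appears in the model.
2. Verify that positive log2 fold changes mean higher expression after chilling.
3. State which genes entered the ranking, and make sure that estimates based on very few reads do not occupy its extremes.
4. Sort the signed fold changes from highest to lowest, and run enrichment with gene sets matched to her strain's identifiers.
5. Apply the false discovery threshold she chose beforehand, such as adjusted P < 0.1, and report each pathway's direction and normalized enrichment score.
6. Inspect the genes driving each hit, noting where overlapping pathways depend on the same operon.
7. Confirm the main conclusions in fresh cultures with an independent measurement.

The flat plot should stay in the supplement, with a sentence explaining that it supports the unadjusted ranking. It applies to this contrast, so she should draw it again for any new treatment. Her present ranking can go into the paper.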